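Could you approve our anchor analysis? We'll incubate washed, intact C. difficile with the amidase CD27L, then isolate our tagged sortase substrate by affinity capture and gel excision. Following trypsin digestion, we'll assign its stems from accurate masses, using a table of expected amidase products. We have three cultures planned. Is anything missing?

Most people would fret about cytoplasmic proteins from lysis, but your two purification steps should handle those. I'd look harder at treating agreement in one property as identification. Anything else with that property gets counted as the thing you wanted. In selections for self-cleaving DNA, intact strands can fold tightly, migrate with the cut product, and be collected as catalysts.

Your table expects a tripeptide at an added 372.164 Da, and a tetrapeptide stripped of its first alanine fits perfectly. You would overreport tripeptides and overlook other shortened stems.

Two things are missing, then: trimmed candidates and fragment spectra. CD27L is only presumed to be an amidase, and anchors from intact cells can start at D-Glu, whether through its action or the cells' enzymes. On the limited evidence available, your lone alanine is most likely C-terminal. Duplicate the table without L-Ala, allowing either or both stems of a dimer to be shortened. Assign Glu first when several fragments show loss of 129.043 Da with alanine retained. Reserve L-Ala first for spectra showing losses of 71.037 and 200.080 Da.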